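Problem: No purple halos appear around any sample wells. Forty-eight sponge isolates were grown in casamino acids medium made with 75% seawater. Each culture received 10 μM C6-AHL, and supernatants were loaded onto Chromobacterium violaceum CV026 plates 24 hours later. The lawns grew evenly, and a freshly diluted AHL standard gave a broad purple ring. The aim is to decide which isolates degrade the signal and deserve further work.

Likely cause: This medium, like seawater R2A, can eliminate the halo even when sterile. A fresh standard shows only that the stock and reporter work. To check, incubate AHL in uninoculated medium for the full 24 hours. If that gives no halo, the screen cannot be scored.

Remedy: Keep the growth medium, but move the cells into phosphate-buffered saline (PBS) before they meet the signal.

1. Verify that AHL incubated in PBS alone gives a strong halo.
2. Centrifuge 0.5 mL of turbid culture for 5 minutes at 7,000 × g. Discard all the medium and rinse once with PBS.
3. Suspend the cells in 0.5 mL of PBS with 10 μM C6-AHL.
4. Shake overnight at 30°C beside cell-free PBS with and without AHL.
5. Check that the pH is below 7.5, then plate equal volumes of supernatant.

Score only when the incubated AHL control is purple, and confirm hits by mass spectrometry. Do not rely on simply buffering the medium, since the fault could be either alkaline ring opening or interference with CV026.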